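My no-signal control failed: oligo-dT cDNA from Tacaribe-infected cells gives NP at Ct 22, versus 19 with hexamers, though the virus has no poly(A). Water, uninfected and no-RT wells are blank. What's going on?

Your NP signal is most likely real viral cDNA, because oligo-dT isn't a true negative control for non-polyadenylated RNA. Oligo-dT reactions readily pick up RNA from the related LCMV and Pichinde viruses, so the same is unsurprising for Tacaribe. The blanks argue against contamination or DNA carryover, and three cycles means roughly an eighth of the hexamer yield, which is plausible for an abundant viral RNA.

The mechanism isn't settled, but there are three explanations worth considering:

1. The RNA is being copied without your primer. Arenavirus RNAs have hairpins and complementary ends, and small cellular RNA fragments can also prime. A thermostable RT at 55 °C usually reduces this.
2. Oligo-dT is annealing to internal A-rich stretches. Use less primer, choose an anchored version, and avoid room-temperature setup.
3. Your RT mix already contains random primers, as many supermixes do. Check the insert and switch to a kit with separate primers.

To separate them, run the same RNA with oligo-dT, hexamers and no primer, using a primer-free mix. If the no-primer reaction stays near Ct 22, it's the first explanation. If it comes up much later while oligo-dT stays at 22, it's the second.

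For routine quantification, carry on with hexamers and your existing negatives. If you need strand specificity, use a tagged RT primer, remove the excess with exonuclease I, and amplify with a tag primer and a viral primer, so that self-primed cDNA goes undetected.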